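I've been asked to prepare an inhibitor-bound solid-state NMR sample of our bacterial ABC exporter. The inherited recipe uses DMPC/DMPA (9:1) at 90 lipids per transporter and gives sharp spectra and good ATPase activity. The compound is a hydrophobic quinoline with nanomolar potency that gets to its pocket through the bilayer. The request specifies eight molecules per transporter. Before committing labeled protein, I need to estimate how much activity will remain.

My working prediction is nearly all of it. Nanomolar potency tempts me to assume saturation, but the compound has to get into this particular membrane first, and it may do that badly. DMPC/DMPA can push the requirement to a few hundred molecules per protein where about ten would do in POPE/POPG. Sharp lines and good turnover wouldn't warn me.

So I'll first put unlabeled protein into both the inherited mixture and POPE/POPG (4:1), each at 90 lipids per transporter. I'll assay 1, 3, 10, 30, 100 and 300 equivalents after an hour at room temperature, against separate solvent controls.

Could I simply add more drug? Its maximum membrane fraction is drug divided by drug plus lipid, so 300/(300 + 90) gives 77%. I couldn't trust that bilayer. I'd rather switch lipids if that gives low-dose inhibition, then check basal activity and the fingerprint and record a new drug-free spectrum.

There is little evidence on how general this gap is, and poor penetration is only a hypothesis. My own titration will set the dose.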